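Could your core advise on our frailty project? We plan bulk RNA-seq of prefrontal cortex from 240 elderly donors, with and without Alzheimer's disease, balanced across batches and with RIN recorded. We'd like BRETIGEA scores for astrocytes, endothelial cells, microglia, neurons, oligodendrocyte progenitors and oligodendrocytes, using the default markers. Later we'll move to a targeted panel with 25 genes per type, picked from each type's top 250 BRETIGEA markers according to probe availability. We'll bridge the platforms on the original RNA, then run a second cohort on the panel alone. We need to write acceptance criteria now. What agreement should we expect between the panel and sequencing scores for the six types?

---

What changes between the two scores? The platform changes, but so does the gene list. BRETIGEA defaults to the top 50 markers per type. A selection of 25 from the top 250 might share only about five of them. Agreement therefore depends on lower-ranked markers tracking the same signal.

Is that likely? For neurons, astrocytes, oligodendrocytes and microglia, I think so. Each has a deep supply of distinctive genes that vary together in bulk cortex. Endothelial cells are scarce but very distinctive, so they should also hold up reasonably well.

What about oligodendrocyte progenitors? Here I hesitate. They are a small population with few exclusive markers. Many genes enriched in them are also expressed by neurons, astrocytes or mature oligodendrocytes. In bulk tissue, those larger sources can dominate. The score is essentially a first principal component, so different subsets may follow different cell types.

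Is the sequencing score a sound reference, then? For progenitors, it may be mixed too. A technically perfect panel could disagree with it. Even good agreement would not prove that either measures progenitor abundance.

Could RNA quality or batch matter more? I doubt it. You are bridging on the same RNA, with balanced batches and recorded RIN. With 240 donors, the correlations should also be fairly precise.

I would expect correlations around 0.9 for the four main types and 0.8 to 0.9 for endothelium. Progenitor agreement could be much lower, plausibly below 0.5. I trust that ordering more than the exact numbers.

Write a criterion of at least 0.8 for those five types, and designate the progenitor score as exploratory. Before ordering probes, score the proposed 25-gene sets in your sequencing data and compare them with the defaults. That will show how much disagreement comes from gene choice alone.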